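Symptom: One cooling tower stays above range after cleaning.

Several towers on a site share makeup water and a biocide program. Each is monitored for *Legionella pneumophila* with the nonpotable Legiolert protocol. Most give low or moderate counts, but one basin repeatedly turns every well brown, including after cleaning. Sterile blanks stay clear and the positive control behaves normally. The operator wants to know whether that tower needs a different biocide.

Possible cause: The tower may have persistent *L. pneumophila*, or it may harbor another bacterium that produces the same signal. A resident interferent returns in sample after sample, so repetition does not settle the question. Neither do controls, dilutions, or verified positives from the neighboring tower.

Action: Establish what grew in each tray before it goes to waste. Continue the site's required safety response while you do so.

1. Draw about a liter from every basin. Set up trays and concentrate the spare water for qPCR and culture on buffered charcoal yeast extract (BCYE) agar.
2. At BSL-2, withdraw liquid from a random selection of positive wells, large and small, in every tray. Run PCR specific for *L. pneumophila*. This is the deciding step.
3. Match the selection size to the certainty required. When n of n wells confirm, you have 95% confidence that the true-positive share is at least 0.05^(1/n). Five wells support 55%, and ten support 74%.
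4. When none fails, issue the most probable number (MPN) with the number checked. After any failure, check all remaining positives and look up a new MPN from the confirmed large and small counts, or declare the tray unquantifiable. A percentage correction is invalid because the scale is nonlinear and a full tray supplies only a minimum.
5. Streak failed wells onto BCYE and retest the colonies. Use 16S rRNA gene sequencing to identify any interferent that keeps appearing.
6. Review each basin's other results. Saturation alongside negative plates and occasional qPCR signals points toward interference. A qPCR signal without growth may instead come from dead or nonculturable cells.

Resolution: Evaluate the biocide using confirmed counts alone. Flag old readings as presumptive if their trays are gone, and sample again. Finding an interferent does not show that the tower is free of *L. pneumophila* or that the biocide works.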